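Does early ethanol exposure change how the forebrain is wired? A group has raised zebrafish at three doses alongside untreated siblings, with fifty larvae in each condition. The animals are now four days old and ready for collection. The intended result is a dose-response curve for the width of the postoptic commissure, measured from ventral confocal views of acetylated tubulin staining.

Most people would fix in paraformaldehyde and reach for forceps. Working backward from the curve suggests a better route.

Each point requires many widths, and each width requires a view unobstructed by jaw and eyes. Dissecting N brains takes about 5N minutes, or nearly seventeen hours here. Keeping the sample size therefore calls for a treatment that acts on every larva simultaneously.

Collagenase can do this by digesting connective tissue, provided that fixation leaves it digestible. Trichloroacetic acid (TCA) precipitates proteins without cross-linking them, which is probably why the pairing works. The decisive choice thus comes at fixation.

Anesthetize each group and leave it overnight at 4°C in 2% TCA in PBST, meaning phosphate-buffered saline (PBS) containing 1% Triton X-100. Wash, then rock with 1 mg/mL collagenase in PBS for 10–20 minutes. Stop with PBST washes at the first signs of breakup, swirl gently in a dish, and pick out the brains for staining. Acetylated tubulin survives this treatment, though some antigens do not.

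Finally, the curve is trustworthy only if preparation damage is not mistaken for an ethanol effect. Recovery has not been quantified, so confirm that untreated commissures are continuous, and record intact brains per starting larva at every dose.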